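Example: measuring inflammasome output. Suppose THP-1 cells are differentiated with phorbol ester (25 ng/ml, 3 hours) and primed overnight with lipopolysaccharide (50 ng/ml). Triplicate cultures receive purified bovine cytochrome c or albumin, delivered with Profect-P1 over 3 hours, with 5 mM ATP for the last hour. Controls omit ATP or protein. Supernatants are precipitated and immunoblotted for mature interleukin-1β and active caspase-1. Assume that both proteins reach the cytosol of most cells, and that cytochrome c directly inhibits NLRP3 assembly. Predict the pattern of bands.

Let's follow one cell. Overnight it accumulates pro-interleukin-1β and may release some mature cytokine, which we leave behind when changing medium for delivery. Protein then enters for two hours before ATP drives potassium out. With albumin inside, NLRP3 assembles, whereas cytochrome c hinders it.

During that wait, bovine cytochrome c can also activate Apaf-1, and two hours is enough for caspase-3 activation, so some cells may well be apoptotic when ATP arrives. Could that reverse our pattern? Apoptotic potassium loss can activate NLRP3, but that route meets the same inhibitor. Leaking cells would mainly release precursors, which we distinguish by size. Losing responsive cells would weaken the mature bands further, so apoptosis is likelier to exaggerate inhibition than conceal it.

We therefore expect strong mature interleukin-1β (17 kDa) and caspase-1 (p20 or p10) bands with ATP alone or ATP plus albumin, clearly weaker bands with ATP plus cytochrome c, and faint or absent bands without ATP. The blot alone won't tell us how much of the reduction is direct. For that, we would check caspase-3 cleavage and repeat the comparison in Apaf-1-depleted cells.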